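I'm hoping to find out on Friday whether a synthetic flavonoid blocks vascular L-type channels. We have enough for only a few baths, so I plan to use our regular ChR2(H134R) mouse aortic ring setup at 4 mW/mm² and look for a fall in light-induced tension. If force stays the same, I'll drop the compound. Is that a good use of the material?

Turn the light down to 0.05 mW/mm² at the tissue, and keep it under 0.1. At your proposed brightness, even nifedipine leaves contraction nearly intact, so you could throw away a working blocker.

Make sure the flavonoid survives blue illumination, then compare it with vehicle and 1 µM nifedipine in fresh rings. Vehicle rings should reach only about a third of full force, which is enough, and nifedipine should prevent contraction. Judge the flavonoid on that comparison, and follow up any inhibition by measuring calcium currents.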